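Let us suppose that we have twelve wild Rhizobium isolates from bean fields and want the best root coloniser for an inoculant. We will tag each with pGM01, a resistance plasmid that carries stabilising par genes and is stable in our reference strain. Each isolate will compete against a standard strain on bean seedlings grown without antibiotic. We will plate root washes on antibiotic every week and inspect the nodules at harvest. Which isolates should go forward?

Most people would keep those giving the most colonies. But some wild isolates shed pGM01 without selection, and antibiotic plates miss those cells. A good nodulator with low counts has perhaps lost it on the roots. So grow each isolate alone for about 20 generations without antibiotic, plate nonselectively, and patch 100 colonies onto antibiotic. Where root counts fall, also patch colonies recovered nonselectively from singly inoculated roots. If nearly all grow, we rank on our counts. Otherwise those counts are minimums, and we try strain-specific PCR on nonselective colonies before dropping the isolate.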